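When two processes lead to one outcome, stopping either can seem to change nothing. Aphids on silencing-deficient plants grow poorly whether an infecting virus has its suppressor gene or lacks it. The gene nevertheless matters, since apparent toxicity stunts them in the first case and reluctance to feed in the second.

Similarly, two proteases trim the surface protein annexin A2 on endothelial cells grown in serum. Their products almost coincide on a blot, so inhibiting one leaves a band that seems to acquit it. Preserving the protein takes both inhibitors.

Exercise

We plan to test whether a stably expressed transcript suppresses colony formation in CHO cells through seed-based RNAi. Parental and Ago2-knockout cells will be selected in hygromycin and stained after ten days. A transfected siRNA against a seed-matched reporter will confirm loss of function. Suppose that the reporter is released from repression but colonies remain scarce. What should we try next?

Solution

A colony count merges every route to poor growth, as aphid weight does, and only one has been blocked. Ago2 resembles the inhibited protease, with other Argonautes as candidates for the uninhibited one. Turning to a different mechanism now could mean dropping the correct one. Because there are four Argonautes, even a double block might be insufficient.

First establish what this knockout prevents. In human HCT116 cells, Ago2 deletion can disarm transfected siRNAs without disarming expressed shRNAs. Experience elsewhere is mixed, so CHO cells must be checked. Express at least two shRNAs known to act through seeds in these cells, plus a scrambled control, using comparable vectors, selection and timing. Confirm expression and compare within genotypes. If both lose activity, scarce colonies weigh against RNAi. If they remain active, remove further Argonautes and test them again.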